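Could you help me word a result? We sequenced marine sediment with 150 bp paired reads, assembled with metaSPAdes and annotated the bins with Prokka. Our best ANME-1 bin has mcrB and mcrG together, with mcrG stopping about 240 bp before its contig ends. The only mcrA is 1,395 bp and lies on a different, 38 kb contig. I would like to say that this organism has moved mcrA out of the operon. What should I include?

Look at those last 240 bases before writing that. They may hold the beginning of an mcrA that Prokka did not call. Some ANME-1 have both a 1.7 kb operon copy and a similar, isolated copy of about your gene's size.

Cut out that DNA and compare all six translations with full-length ANME-1 McrA. Try nucleotide alignment if the match is brief. Searching Prokka's proteins cannot answer this.

Then confirm that your annotated gene has sequence on both sides, and look there for XerC/XerD-type integrases. Align it and any fragment to a complete mcrA. Overlap beyond what the assembler leaves, with different neighbors, points to two loci. Complementary pieces at contig edges could be one gene. Verify the junctions in your reads and graph, and compare the contigs' coverage and taxonomy.

If the fragment and integrases are there, report a probable mcrBGA operon broken by assembly and an additional truncated mcrA. Only metagenomic assemblies support this pattern so far, so consider PCR. The short copy's function is unknown, and it does not demonstrate impaired methane oxidation.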